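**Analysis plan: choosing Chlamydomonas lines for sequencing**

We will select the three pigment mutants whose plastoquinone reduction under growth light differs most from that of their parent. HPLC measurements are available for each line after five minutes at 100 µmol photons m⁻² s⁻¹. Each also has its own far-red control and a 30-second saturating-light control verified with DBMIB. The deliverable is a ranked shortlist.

These measurements come from whole-cell extracts, which combine photoactive and stored plastoquinone. Brief saturation reduces the accessible portion, while minutes of growth light can reduce considerably more, probably through exchange with stores. DBMIB verification therefore sets no ceiling, and capping scores could create false ties.

We will rank lines by their difference from the parent in F = PQH₂/(PQ + PQH₂), showing each line's references. The index 100 × (F − F_ox)/(F_red − F_ox) will be secondary, with propagated uncertainty. A score above 100% will neither disqualify a line nor establish a defect, since the parent may also overshoot.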